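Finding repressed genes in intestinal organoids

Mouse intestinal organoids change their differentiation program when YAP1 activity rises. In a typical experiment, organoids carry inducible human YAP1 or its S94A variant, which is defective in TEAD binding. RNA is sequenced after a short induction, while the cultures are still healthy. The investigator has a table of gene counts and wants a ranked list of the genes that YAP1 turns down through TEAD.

The ranking needs a neutral reference, such as GFP induced from the same vector. A wild-type versus S94A contrast mixes genes that wild-type lowers with genes that the mutant raises, and it overstates repression wherever both happen. Virus-positive Merkel cell carcinoma illustrates the danger, since TEAD-binding-defective YAP1 and WWTR1 can elevate T antigen there while the intact proteins reduce it. The evidence comes from very few cell lines and may not apply to organoids that already express YAP1, so the mutant's effect must be measured.

Sequence all three lines together, induced and uninduced. For every gene, subtract the log2 induction response of GFP from that of each construct. Call hits separately for wild-type and mutant, requiring, for example, a twofold change and adjusted P ≤ 0.05 in two-sided tests.

Next, compare directions. Remove a wild-type hit only if S94A moves it the same way. A gene that falls with wild-type and rises with S94A remains a candidate, and deleting every shared hit would lose it. Rank the retained genes by their wild-type effect relative to GFP.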